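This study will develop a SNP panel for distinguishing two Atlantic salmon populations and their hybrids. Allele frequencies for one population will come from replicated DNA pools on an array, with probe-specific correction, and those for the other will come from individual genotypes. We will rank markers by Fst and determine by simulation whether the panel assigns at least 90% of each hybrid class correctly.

Simulating directly from these frequencies may overstate power, since pooling one population is expected to raise Fst by about 15% genome-wide and 6% at selected markers. Held-out pools share this bias.

Members of two pools will therefore be genotyped individually at the panel SNPs, and Fst will be calculated both ways against the same comparison population. Adjustment will be omitted only if pooled Fst is no higher.

The adjustment is precautionary and has not been shown to improve accuracy forecasts. Pooled frequencies of 0 and 1 will become 0.025 and 0.975, unless the paired genotypes suggest other limits. Each pooled frequency f will then be replaced by the first draw from Beta(kf, k(1 − f)) lying closer to the other population's frequency. Starting at 200, k will be lowered until simulated parental Fst falls by at least the measured gap.

Assignment will be simulated with and without adjustment. Regardless of the check, it will be repeated with populations excluded from marker selection. The panel will be accepted if all runs reach 90%. If it passes only unadjusted, the parental samples will be individually genotyped and the panel reassessed.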